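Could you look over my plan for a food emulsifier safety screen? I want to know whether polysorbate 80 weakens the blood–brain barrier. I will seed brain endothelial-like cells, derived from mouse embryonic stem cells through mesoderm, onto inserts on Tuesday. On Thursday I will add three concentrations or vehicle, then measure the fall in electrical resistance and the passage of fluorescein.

Move dosing to about a week after seeding. These mouse cells tighten far more slowly than many human iPSC models, so Thursday's controls would still leak and could mask damage. Coat with collagen IV/fibronectin, which supports roughly twice the resistance of laminin-511. Feed daily, maintaining 10 µM retinoic acid, and track (resistance − blank) × area. Dose once readings level off within days 5–10, typically around 350–400 Ω·cm². This timing rests on one cell line, so let your own curve set the date.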